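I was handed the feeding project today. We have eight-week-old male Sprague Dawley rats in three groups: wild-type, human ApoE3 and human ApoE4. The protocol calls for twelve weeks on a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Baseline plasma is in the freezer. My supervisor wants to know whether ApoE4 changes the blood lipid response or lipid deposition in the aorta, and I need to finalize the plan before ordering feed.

The lipid levels I will measure reflect a balance between what a rat absorbs and what its liver clears. This feed pushes absorption up, and ApoE helps remove the resulting particles.

That makes me check the genotypes first. When ApoE is missing, this recipe can kill an entire group inside two weeks, with little warning and apparently from fluid in the lungs. ApoE2 rats also clear lipoproteins poorly and can die about as quickly, with fat emboli. For either line I would use chow, or try a milder feed in a few animals for at least four weeks before committing the others.

My rats are wild-type, ApoE3 and ApoE4. All have working clearance, and these genotypes tolerate the diet for months. I can order it as written, without a separate survival pilot.

1. I will randomize each genotype to Paigen diet or chow, so I can distinguish a diet response from a baseline difference.

2. I will keep our normal welfare checks and weighing, and measure cholesterol and triglycerides in the stored plasma and during feeding. Experience with this diet is mixed across laboratories, so these records will let me check tolerance in our colony.

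3. Any unexpected casualty will get a prompt necropsy covering the lungs, right ventricle, aorta and kidneys.

4. At twelve weeks I will freeze the aortic roots, since paraffin processing would dissolve the fat. I will cut ten sections through the valve, about 180 µm apart, and stain them with Oil Red O.

5. For each section I will calculate 100 × stained plaque area / root area, then average to get one value per rat.

6. I will compare each fed group with its own chow group, then compare those differences across genotypes. Rats resist plaque, so I should be prepared to find very little.

The feed order can go in today.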